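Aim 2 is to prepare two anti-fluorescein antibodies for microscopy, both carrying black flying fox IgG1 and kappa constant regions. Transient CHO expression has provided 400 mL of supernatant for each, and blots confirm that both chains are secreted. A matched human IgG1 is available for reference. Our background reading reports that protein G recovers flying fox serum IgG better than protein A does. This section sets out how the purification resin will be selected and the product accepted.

Selection will rest on the subclass expressed. Both constructs are black flying fox IgG1, which either resin can purify, so protein A will be used first. Adopting the serum preference would discard a working option with milder elution, on evidence from a polyclonal mixture. Any other subclass added later will have its Fc contact residues compared with human IgG1 before a resin is assigned.

Columns will be loaded below capacity, washed (25 mM Tris, 25 mM NaCl, pH 7.4) and eluted (100 mM sodium acetate, 150 mM NaCl, pH 3.0). Fractions will be neutralised on collection and dialysed into PBS.

Evidence for this subclass is limited and leaves relative yield open. We will therefore estimate heavy chain in the load, flow-through and eluate, correcting for volume and disregarding free light chain. Only substantial unbound intact antibody will trigger a change to protein G.

Acceptance requires reduced bands near 50 and 25 kDa, a size-exclusion peak matching the human reference, and fluorescein binding detected with a secondary validated on our constructs. Lower ELISA signal alone will not count as purification damage.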